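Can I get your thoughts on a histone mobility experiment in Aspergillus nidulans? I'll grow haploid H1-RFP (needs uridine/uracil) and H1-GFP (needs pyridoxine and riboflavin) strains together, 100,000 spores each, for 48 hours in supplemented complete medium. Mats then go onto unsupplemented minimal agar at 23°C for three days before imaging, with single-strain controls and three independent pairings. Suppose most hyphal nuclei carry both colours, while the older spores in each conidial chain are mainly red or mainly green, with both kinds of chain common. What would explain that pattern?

You would have a heterokaryon whose nuclei each encode one tag but import both proteins from their shared cytoplasm.

The strains fuse, and minimal medium selects hyphae in which the two nuclear types complement each other. Both H1 fusions are translated in that common cytoplasm and can enter any nucleus. Each conidial chain, however, comes from a phialide with a single nucleus. As spores are cut off and mature, inherited H1 is diluted or replaced by the version their own genome encodes, so older spores show mainly one colour.

Diploid or recombinant nuclei encoding both tags could also be two-coloured, but they arise rarely, and their spores would keep both colours. If they accounted for most hyphal nuclei, you would not see plentiful red chains and green chains.

The pattern therefore shows that nuclei take up H1 encoded by their neighbours. Import of newly made protein is enough to produce it, so H1 need not have left one nucleus to reach another.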